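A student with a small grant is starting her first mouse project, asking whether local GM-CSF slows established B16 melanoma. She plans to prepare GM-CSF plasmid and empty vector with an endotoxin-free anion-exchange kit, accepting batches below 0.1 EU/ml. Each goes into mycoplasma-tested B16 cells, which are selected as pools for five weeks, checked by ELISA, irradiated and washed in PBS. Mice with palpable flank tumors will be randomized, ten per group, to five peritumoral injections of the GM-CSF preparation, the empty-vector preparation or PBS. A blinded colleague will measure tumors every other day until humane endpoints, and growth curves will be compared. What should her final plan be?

Slower growth after these injections could have several causes besides GM-CSF. Irradiated B16 cells supply tumor antigen and dying-cell signals, residual serum proteins and the selection marker can be immunogenic, and repeated needling inflames the site. All of these are shared by the empty-vector preparation, so comparison with that group accounts for them, while the PBS group shows what the carrier cells do alone.

Endotoxin could also imitate an immune therapy, but it has no credible route to the mice. The plasmid is purified to a low limit and goes into cultured cells, which then pass through five weeks of medium changes and a final wash. The same interval removes concern about free bacterial DNA or a transient response to transfection. Mycoplasma, which could persist through culture, has been tested for.

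The two selected populations might differ by chance, although pooling averages over integration sites and clonal quirks, and irradiation keeps differences in proliferation from contributing to tumor mass. Silencing during selection would show in the ELISA, and irradiated cells ordinarily keep secreting for days. There is some risk that GM-CSF draws in enough leukocytes to swell the site and inflate early measurements, but that would tend to understate a benefit. Randomization and blinded measurement cover the main remaining routes to a false positive. Established B16 is difficult to slow, so ten mice per group could miss a modest effect, though it is a reasonable number for a first test.

She should go ahead as designed. The comparison of GM-CSF with empty vector answers her question, and slower growth in the GM-CSF group can reasonably be attributed to local GM-CSF delivered by irradiated tumor cells.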